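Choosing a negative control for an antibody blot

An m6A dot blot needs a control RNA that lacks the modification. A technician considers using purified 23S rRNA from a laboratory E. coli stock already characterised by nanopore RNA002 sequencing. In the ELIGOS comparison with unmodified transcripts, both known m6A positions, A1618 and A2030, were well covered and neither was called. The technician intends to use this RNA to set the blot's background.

Before accepting the control, ask whether each site is callable in wild type. This workflow normally detects A2030 but misses A1618, despite their identical modification. The missing A2030 call therefore suggests reduced RlmJ methylation, whereas A1618 remains undetermined. Even with A2030 unmethylated, the RNA may retain half its m6A, and real signal would be subtracted as background.

The pattern has not held uniformly across laboratories, so check it in identically processed parental RNA. Use the unmodified transcript as the blank unless mass spectrometry shows that the stock lacks m6A.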